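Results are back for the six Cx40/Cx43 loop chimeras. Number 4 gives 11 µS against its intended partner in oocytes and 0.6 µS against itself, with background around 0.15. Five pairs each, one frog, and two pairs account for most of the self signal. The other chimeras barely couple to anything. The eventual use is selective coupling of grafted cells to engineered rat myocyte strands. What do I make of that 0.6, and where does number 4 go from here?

The 0.6 is unresolved, but number 4 is a good lead, with roughly 24-fold selectivity after background subtraction. Those two pairs could reflect endogenous Cx38, weak self-docking at high expression, or cytoplasmic bridges.

1. Recheck their traces. Bridges lack voltage gating, while Cx38 should resemble your background pairs.
2. Dual patch self, partner and untransfected pairs in N2As, about ten each. Even real self-coupling in oocytes may not carry over to mammalian cells, so let this decide whether to redesign.
3. Test number 4 and its partner against Cx43, Cx40 and Cx45, and the partner against itself, then confirm against rat myocytes. Unintended coupling to myocyte Cx43 matters most.
4. If you need to settle the oocyte result, repeat with about ten pairs per condition from each of three frogs, using Cx38 antisense and two or three cRNA doses. Real self-docking should rise with dose.

Modest self-coupling may be harmless, since it would only connect grafted cells to each other.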